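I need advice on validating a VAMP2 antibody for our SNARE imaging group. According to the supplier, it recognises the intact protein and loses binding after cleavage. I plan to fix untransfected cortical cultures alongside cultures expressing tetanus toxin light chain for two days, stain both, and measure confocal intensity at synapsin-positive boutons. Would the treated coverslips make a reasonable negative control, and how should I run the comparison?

A hasty verdict would reject this control on the grounds that toxin-treated boutons remain hotspots. That finding concerns FRET between N-terminal tags on the two SNAREs left uncut. In dissociated cortical neurons, about half of that signal survives, which is why such imaging takes its zero from donor-only boutons.

You are staining the protein that the toxin cuts. Binding between syntaxin and SNAP-25 does not enter your measurement, and the bulk of the VAMP2 is cleaved. Expect a specific antibody of this kind to lose roughly nine tenths of its staining.

Fix and stain both sets together, and include a coverslip without primary antibody for background. Choose acquisition settings that avoid saturation in untreated cells, then hold them constant. Outline boutons in the synapsin channel so that those with little VAMP2 are still counted. Subtract background, and divide the mean treated intensity by the mean untreated intensity.

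A large drop supports specificity, while little change points to off-target staining or failed cleavage. Go ahead with the treated coverslips as your negative control.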